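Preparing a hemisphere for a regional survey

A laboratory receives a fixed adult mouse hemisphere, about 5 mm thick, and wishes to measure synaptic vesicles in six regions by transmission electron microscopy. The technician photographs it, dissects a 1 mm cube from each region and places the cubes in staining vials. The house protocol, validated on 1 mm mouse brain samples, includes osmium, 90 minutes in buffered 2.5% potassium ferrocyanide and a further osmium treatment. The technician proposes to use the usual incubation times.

The usual times are appropriate. The dimension that governs staining is the thickness of the piece in the vial, because this sets how far each reagent must travel.

Ferrocyanide timing needs fresh attention when tissue thicker than about 1 mm is stained intact. In such blocks, a short bath may leave the interior poorly contrasted, whereas a prolonged one can draw osmium out of the outer layers and, at room temperature, eventually cause disintegration. An undivided hemisphere would therefore call for a protocol validated at that scale, or for a series of test durations. Here, however, the tissue was reduced to 1 mm cubes before staining began. No point lies more than 0.5 mm from a surface, and both size and tissue match the house protocol.

The work follows the normal routine.

1. Keep each cube in its own labelled vial, and rinse out the fixative with the specified buffer.
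2. Working in a fume hood, apply the first osmium solution at the prescribed concentration, temperature and duration.
3. Transfer the cubes to buffered 2.5% potassium ferrocyanide for 90 minutes.
4. Complete all remaining rinses and stains in their written order, including the further osmium treatment. Validation applies to the sequence as a whole.
5. Dehydrate, infiltrate with resin and cure according to the standard schedule.
6. Cut ultrathin sections, make the customary check of preservation and membrane contrast, and collect the images for vesicle measurement.

All six cubes should be processed together with the same solutions, so that regional comparisons are not confused with differences between batches. Nothing in this preparation calls for longer baths or a timing pilot, and the technician can begin at once.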